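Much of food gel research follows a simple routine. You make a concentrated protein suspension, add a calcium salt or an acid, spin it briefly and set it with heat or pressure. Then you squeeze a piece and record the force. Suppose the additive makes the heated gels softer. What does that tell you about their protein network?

By itself it tells you little, because you also squeezed whatever holes were inside. Calcium or acid can set the suspension just enough to keep air from spinning out. Pressure shrinks those bubbles, but heat joins them into weak spots. So cut every kind of gel open, and measure its storage modulus at small strain, which voids usually affect less. If the softer gel has bigger holes and a similar modulus, suspect defects. If it has no visible holes and a lower modulus, a weaker network becomes a reasonable reading.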